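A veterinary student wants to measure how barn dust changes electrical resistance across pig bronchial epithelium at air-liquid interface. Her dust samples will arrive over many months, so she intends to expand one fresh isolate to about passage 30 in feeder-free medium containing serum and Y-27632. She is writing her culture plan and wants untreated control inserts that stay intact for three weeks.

**Which step matters most?** She should grow the cells at 2% O₂ from isolation, then differentiate them at ambient oxygen with Y-27632 still present.

**Why not use an ordinary incubator and monitor the flasks?** Ambient-grown cells look equally healthy, yet by passage 30 their sheets almost always disintegrate after airlift, whichever oxygen level is used then. She would lose even her controls.

**How can she confirm the plan works?** Because the evidence is limited, she should follow attachment and resistance in undosed, late-passage inserts for at least three weeks.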